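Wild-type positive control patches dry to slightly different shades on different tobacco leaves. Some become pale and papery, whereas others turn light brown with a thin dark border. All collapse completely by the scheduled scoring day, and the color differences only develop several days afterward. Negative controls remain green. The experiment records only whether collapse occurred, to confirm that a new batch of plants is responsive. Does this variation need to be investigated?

No. The positive controls collapsed on schedule and the negative controls stayed green, so the batch is responsive and you can go ahead.

Dead patches commonly dry to different shades depending on leaf age, humidity and how much phenolic browning occurs as they dry. A thin dark border is also normal. Keep scoring on the same day, and take a photograph then as your record. It would only be worth revisiting if collapse became late or incomplete, or the negative controls began to die.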